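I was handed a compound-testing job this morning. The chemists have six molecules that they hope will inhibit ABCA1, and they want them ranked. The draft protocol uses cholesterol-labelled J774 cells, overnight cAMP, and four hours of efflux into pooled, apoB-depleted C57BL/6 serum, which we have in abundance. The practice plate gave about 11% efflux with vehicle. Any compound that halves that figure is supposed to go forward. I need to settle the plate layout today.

First I should ask how much of that 11% an ABCA1 inhibitor could remove. With mouse serum, my working figure is about one percentage point, and anything from zero to two would be unsurprising. Mature HDL keeps the total high through other routes. A perfect, selective inhibitor would therefore take me from roughly 11% to 10% and fail our cutoff. The draft assumes the large ABCA1 share that people associate with human serum.

I need to measure the available window before spending any compound.

1. I will precipitate the pool with 0.4 volumes of 20% PEG 8000 and use the supernatant at 2.8%, equivalent to 2% serum.
2. I will incubate labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP, then run four-hour efflux on both sets, at least in triplicate. Each set also gets serum-free blanks and lipid-free apoA-I controls.
3. I will calculate 100 × medium counts / (medium + cell counts) and remove the matching blank.
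4. I will take treated minus untreated efflux as my ABCA1 proxy, recording both totals and keeping any negative differences.
5. I will estimate its standard error from the standard deviations and well counts as sqrt(s1²/n1 + s2²/n2).

If the standard deviations are 0.5 points, triplicates leave an error near 0.4 points. Half-inhibition would move the signal by only about 0.5 points, so I could not rank six compounds that way. The pilot scatter must determine how many wells and independent runs I need.

A tiny window would not prove that my cAMP had failed. If apoA-I efflux rises severalfold, induction worked.

The evidence behind my one-point figure is thin, so our own paired wells take precedence. If they confirm it, I will propose ranking the compounds with apoA-I as the acceptor. Either way, the cutoff must apply to the cAMP-dependent component.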